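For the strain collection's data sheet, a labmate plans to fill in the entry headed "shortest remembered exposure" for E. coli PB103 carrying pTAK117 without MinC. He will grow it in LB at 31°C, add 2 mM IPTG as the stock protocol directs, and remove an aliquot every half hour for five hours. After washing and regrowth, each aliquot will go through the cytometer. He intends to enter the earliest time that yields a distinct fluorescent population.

Add a concentration series to the time series, testing 2, 5, 10 and 20 mM IPTG at each of 15, 30 and 60 minutes. The stock protocol's dose suits continuous induction, but it leaves a half-hour exposure unrecorded and may do the same with an hour. Half an hour at 10 mM turns on something like a third to a half of the cells. As drafted, the plan could put a number on the sheet that is more than double what the strain requires. A modest increase alone is no substitute for the range, since 5 mM can give nothing.

Each aliquot needs two washes and three hours of inducer-free growth. He should run untreated and continuously induced cultures alongside, plus a pulsed construct missing the feedback repressor, to confirm that lasting fluorescence reflects memory. He should collect at least 500 cells per sample and gate on the untreated culture, since pulsed cells can be three to four times fainter than continuously induced ones.

The single entry should become a small table giving each minimum with its dose, percentage on and time since washout.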